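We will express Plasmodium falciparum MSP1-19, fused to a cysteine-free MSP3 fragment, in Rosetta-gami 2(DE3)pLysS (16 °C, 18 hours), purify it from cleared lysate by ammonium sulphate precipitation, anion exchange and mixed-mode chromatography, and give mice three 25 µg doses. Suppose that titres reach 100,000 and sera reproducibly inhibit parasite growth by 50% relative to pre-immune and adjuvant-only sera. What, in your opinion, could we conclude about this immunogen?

My first question is whether folding keeps pace with synthesis, since MSP1-19 needs six disulphides and your purification may retain misfolded forms. An oxidizing cytoplasm, slow expression over 18 hours and a cysteine-free partner all help. Even if only a fifth folded correctly, each dose would supply 5 µg of native antigen, ample for a mouse. Misfolded protein could inflate the titre, but would hardly explain the inhibition.

Could antibody run out in the assay? As rough estimates, 10% serum might supply 10 to 100 µg/ml of specific IgG, or 70 to 700 nM, against a few nanomolar merozoite MSP1. Depletion is therefore unlikely. Binding would take seconds to minutes, comparable to the invasion window, so partial inhibition is plausible. Mouse serum can also inhibit nonspecifically, but your two controls account for that at matched concentrations.

I would conclude that the preparation is strongly immunogenic in mice and elicits growth-inhibitory activity, most likely antibodies recognizing native parasite antigen. That justifies further development. MSP1-19 is the likelier target, since anti-MSP3 antibodies act mainly with monocytes, and reversing inhibition with each component would test this. The result does not yet establish uniform folding or protection in vivo.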